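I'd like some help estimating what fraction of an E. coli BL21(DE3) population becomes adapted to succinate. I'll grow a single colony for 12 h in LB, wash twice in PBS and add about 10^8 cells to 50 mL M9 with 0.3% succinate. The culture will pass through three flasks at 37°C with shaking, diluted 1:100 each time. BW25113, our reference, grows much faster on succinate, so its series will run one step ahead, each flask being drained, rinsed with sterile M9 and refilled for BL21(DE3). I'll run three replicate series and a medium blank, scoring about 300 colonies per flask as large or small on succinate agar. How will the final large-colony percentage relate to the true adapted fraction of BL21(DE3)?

Consider what happens to a BW25113 cell when you drain its flask. It sits in the residual film or clings to the wall, already growing well on succinate. A sterile M9 rinse dilutes its neighbours but kills none of them. It then receives fresh succinate medium at 37°C, with only slow-growing BL21(DE3) for competition.

As a rough estimate, draining might leave 0.1–0.5 mL at 10^9 cells/mL. Even if rinsing removes 99.9%, you retain 10^5 or more cells, plus those attached to the glass. Your 10^8 BL21(DE3) cells, recently grown from one colony in LB, probably include far fewer adapted mutants than that. They must also adjust from LB and PBS to a carbon source they use poorly. That delay is part of the selection you intend, but it gives the residents a further head start.

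Just ten doublings take 10^5 BW25113 cells to the size of your entire inoculum, and the medium supports several more. They could dominate the first flask. Each 1:100 transfer preserves their share, and each reused flask adds more. On succinate agar they form large E. coli colonies, which you would score as adapted. A medium blank in a clean flask would stay clear, and all three series could agree because they share the same carryover.

I would therefore expect your final large-colony percentage to be high, possibly near 100%, and mostly to represent BW25113. It will probably overstate BL21(DE3) adaptation badly, and you cannot simply subtract the contaminant, because it also consumes the succinate that mutants need to expand. Use fresh or washed and autoclaved flasks at every step, and check some large colonies by strain-specific PCR, such as for the DE3 T7 RNA polymerase gene. With that change, and restreaking to confirm that size is inherited, the percentage should reasonably estimate the adapted fraction in each flask.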